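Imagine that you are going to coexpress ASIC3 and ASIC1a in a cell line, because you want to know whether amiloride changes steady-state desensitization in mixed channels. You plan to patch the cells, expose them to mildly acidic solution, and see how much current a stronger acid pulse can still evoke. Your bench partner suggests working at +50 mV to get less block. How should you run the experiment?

Measure at −70 mV as well as +50, with the same pipette solution and calcium. At each, give 20 seconds of partly desensitizing acid with and without 1 mM amiloride, test at drug-free pH 6, and normalize to pulses from pH 8.

You might expect depolarization to remove only block. But with rat ASIC3 alone in CHO-K1 cells, and sodium inside, it also nearly wipes out amiloride's acidic shift in desensitization. Mixed channels may or may not behave that way. If protection fades in yours, measure it at the voltage you care about.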